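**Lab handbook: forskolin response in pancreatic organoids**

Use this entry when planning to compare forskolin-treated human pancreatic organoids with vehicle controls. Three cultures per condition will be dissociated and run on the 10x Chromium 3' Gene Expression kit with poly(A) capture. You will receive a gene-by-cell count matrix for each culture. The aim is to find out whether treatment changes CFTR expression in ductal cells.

1. Note the chemistry, because it determines what a count represents. In Flex data from fixed human cultures, one probe can dominate a gene's sum, so key genes need inspecting probe by probe. This kit captures poly(A) tails and has no gene-specific probes to inspect or filter.
2. Sum the standard gene counts over ductal cells within each culture, because cultures are the replicates.
3. Normalize for library size, so that sequencing depth does not mimic a response.
4. Test treated against vehicle cultures as usual, and report the CFTR fold change from those counts.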